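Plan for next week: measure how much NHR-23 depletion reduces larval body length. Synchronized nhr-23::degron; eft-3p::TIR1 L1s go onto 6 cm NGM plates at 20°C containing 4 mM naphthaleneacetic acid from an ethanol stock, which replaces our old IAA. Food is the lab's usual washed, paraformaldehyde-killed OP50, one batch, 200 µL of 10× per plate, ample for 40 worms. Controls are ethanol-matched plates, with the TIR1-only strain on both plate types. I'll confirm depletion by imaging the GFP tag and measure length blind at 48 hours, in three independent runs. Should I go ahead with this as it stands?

Swapping the auxin is the obvious change, so I'll start there. Naphthaleneacetic acid works with ordinary TIR1 and is more stable in light than IAA. From an ethanol stock I am adding the free acid, and 4 mM is a substantial dose, but NGM is phosphate buffered. Any effect of the compound itself on growth will appear in the TIR1-only strain across the two plate types, and GFP imaging will tell me whether depletion worked.

The food is fixed bacteria, which support somewhat slower growth than a live lawn and could carry residual formaldehyde. Washing deals with most of that residue, and every group eats the same batch in ample quantity. Dead cells also cannot metabolise the auxin or grow into thinner lawns because of it, which makes the comparison cleaner. The compound needs no bacterial activation. My controls may be slightly younger developmentally at 48 hours, but they remain the proper reference.

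The degron strain is not quite wild type even without auxin, since the tag and basal TIR1 activity can lower NHR-23. That could shrink the apparent effect. However, I already have both strains on ethanol plates, so any baseline shortening large enough to matter will be visible.

Finally, NHR-23 is needed for moulting, and larvae depleted from L1 are likely to stall early while the controls keep developing. Much of the length difference may come from that arrest. This would matter if I were claiming an effect on size within a given stage, but I am asking how much shorter depletion leaves larvae at a fixed age, and failed moulting is part of that effect. At 48 hours and 20°C, there will also be no offspring to confuse with stunted animals.

I am confident that the design answers the question I have set, and I'll run it next week as written.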